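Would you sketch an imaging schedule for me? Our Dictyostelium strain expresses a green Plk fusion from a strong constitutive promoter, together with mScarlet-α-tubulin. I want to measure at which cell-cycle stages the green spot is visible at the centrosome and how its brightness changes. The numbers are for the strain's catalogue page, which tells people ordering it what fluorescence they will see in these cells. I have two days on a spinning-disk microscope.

Film the strain you have. Trouble arises when an overexpressed fusion is used to infer the native protein's timing: in Dictyostelium, overexpressed Plk and Nek2 fusions sit at centrosomes all cycle, whereas knock-ins are detectable there only around mitosis. Your catalogue page describes the fluorescence of this very strain. Whatever keeps the fusion at the centrosome, your users will see it too, so measuring it directly gives the right answer.

1. Grow the cells to log phase under the conditions listed for the strain. On the day before each session, let them settle in glass-bottomed dishes for at least 30 minutes.
2. Change to LoFlo medium at pH 6.5 with PenStrep, and keep the dishes in the dark at 21 °C for at least 17 hours. This lowers the background fluorescence.
3. Just before imaging, refresh with LoFlo containing 2 mg/mL ascorbic acid.
4. Record both channels, starting with stacks of about ten slices, 0.3 µm apart, every 15 seconds. Keep laser power and exposure the same across fields, and note the settings.
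5. Use the tubulin channel to stage the cells. For those that divide, set microtubule breakdown as time zero and follow them through cytokinesis. The other cells in each field supply your interphase measurements.
6. Measure green intensity in a fixed-size region around each centrosome or spindle pole, and subtract the nearby cytoplasmic background.
7. For each stage, calculate the fraction of cells with a visible spot and the median and spread of its intensity.

Expect a green centrosomal spot in both interphase and mitosis. Put the stage-by-stage table on the catalogue page, with one representative movie and the acquisition settings.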